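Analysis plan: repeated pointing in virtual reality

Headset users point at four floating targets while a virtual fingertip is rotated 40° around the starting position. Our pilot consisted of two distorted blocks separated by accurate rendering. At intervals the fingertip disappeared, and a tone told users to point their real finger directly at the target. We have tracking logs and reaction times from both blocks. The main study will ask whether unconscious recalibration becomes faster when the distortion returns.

The tone trials will not serve as our outcome. Their change between blocks is approximately Δimplicit + λ × Δaim, where λ is the share of deliberate aiming that users fail to abandon. Users retrieve their aim rapidly when a distortion returns, so these trials can rise even while recalibration falls. Using the same tone schedule twice does not remove that bias.

Measurement. We will remove the tones. Before every movement in both blocks, users will report their intended direction on a virtual ring, then try to hit the target with the virtual fingertip. Implicit adaptation will be real hand angle minus reported aim. Reporting can promote aiming, so the procedure will be identical throughout.

Confirmation. Each block will close with ten cycles of direct pointing with the fingertip hidden. The preceding instruction screen will have a fixed duration, because a minute's wait can cost roughly a quarter of the adaptation.

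Washout. Accurate rendering will last at least as many cycles as learning did. We will insert one-minute breaks and extend washout if the bias rebounds.

Control. A separate group will receive matching practice with accurate rendering before its first distortion. Such feedback itself dampens subsequent adaptation by a few degrees. A smaller second response will therefore be judged against this group before we attribute anything to the earlier distortion.

Statistics. We will apply two-sided tests to cycles 3–7, the last ten learning cycles, and the aftereffects. Whole curves will be compared by cluster permutation. Early differences are less certain, so they will determine the sample size.

Interpretation. An early advantage that accompanies greater aiming and vanishes as accuracy converges will be treated as suspect. Carryover of aim is inferred from disagreement among measures, and findings vary by task. We will therefore check our result in a version where the fingertip follows a fixed offset path that users knowingly ignore.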